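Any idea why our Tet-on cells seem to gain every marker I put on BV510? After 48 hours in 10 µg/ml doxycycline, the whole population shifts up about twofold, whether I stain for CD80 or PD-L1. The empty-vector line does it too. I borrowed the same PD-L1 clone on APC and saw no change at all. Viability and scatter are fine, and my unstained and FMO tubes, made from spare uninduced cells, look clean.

You're almost certainly seeing doxycycline's own fluorescence. Tetracyclines accumulate in cells, are excited by the violet laser and emit in the green, right where you collect BV510. That fits the empty-vector shift and the unchanged PD-L1 on APC. Your unstained and FMO tubes look clean because those cells never saw the drug.

To confirm it, run unstained cells with and without 48 hours of doxycycline at the same settings. If the increase in median BV510 signal matches that in your stained tubes, background accounts for the whole effect. High doses can also disturb mitochondria and alter autofluorescence, which the same control captures.

The simplest fix is to move these markers to APC or another red-excited dye and leave BV510 empty, checking neighbouring violet channels too, especially if you use an aqua viability dye. I'd also titrate doxycycline from 10 to 1,000 ng/ml, since most Tet-on lines are fully induced by 100 to 1,000 ng/ml.

If you must keep BV510, use the lowest effective dose and subtract each condition's own FMO median. From now on, make unstained and FMO tubes from cells given the same treatment, and recheck CD80 on APC before counting it as induced.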